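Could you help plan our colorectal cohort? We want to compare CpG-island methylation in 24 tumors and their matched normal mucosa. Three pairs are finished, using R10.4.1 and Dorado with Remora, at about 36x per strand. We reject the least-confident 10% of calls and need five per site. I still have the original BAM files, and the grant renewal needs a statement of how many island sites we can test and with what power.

Start by counting the island sites that have five calls before filtering but fewer afterwards. In each sample, use one genome-wide threshold and your final strand convention to obtain total calls N and retained calls V. Report count(N ≥ 5 and V < 5) over all island sites, with N < 5 listed separately.

Be ready for about 10%, although mean depth would suggest under 1%. Certain sites seem to defeat the caller on nearly every read, so deeper sequencing may help little. The evidence for that size is limited, and your three pairs will give a better figure.

Then repeat the count across GC bins and promoters, split at a CpG observed-to-expected ratio of 0.6. Simulate power using the observed V in both members of each pair.

Plan a sensitivity analysis excluding survivors with (N − V)/N above 0.10. Because unmethylated sites seem more vulnerable, normal islands could look overly methylated. Check lost, excluded and retained sites against bisulfite data if possible, and evaluate a looser threshold or second caller if important islands disappear.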